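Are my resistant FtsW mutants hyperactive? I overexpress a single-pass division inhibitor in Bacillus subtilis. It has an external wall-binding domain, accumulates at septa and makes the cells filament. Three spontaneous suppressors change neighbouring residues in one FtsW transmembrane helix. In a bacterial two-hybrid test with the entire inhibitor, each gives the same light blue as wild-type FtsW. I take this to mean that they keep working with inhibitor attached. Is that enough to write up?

Image the inhibitor in your mutants first. A helix substitution can eliminate septal recruitment while full-length two-hybrid colour looks unchanged.

Make each allele the only copy, at the native locus, and express fluorescent inhibitor with a separate division marker. Divide the number of rings containing inhibitor by the total number of marked rings. Diffuse inhibitor beside intact rings means failed recruitment, provided a blot shows intact fusion at similar levels.

Then use truncations and domain swaps to find a stable segment that localizes alone. Choose it by localization, since the membrane anchor may reach septa faintly without blocking division. Repeat your two-hybrid test with that segment against every FtsW version, keeping the entire inhibitor alongside. Confirm by co-immunoprecipitation in Bacillus, normalizing recovery to wild type across biological replicates.

Finally, measure length without inhibitor, because hyperactive mutants are typically short. Lost localization, reduced segment binding and normal length support impaired recruitment. Retained recruitment or short cells would keep your idea in play. Evidence for misleading colour comes from one inhibitor and target, so let your own images decide.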